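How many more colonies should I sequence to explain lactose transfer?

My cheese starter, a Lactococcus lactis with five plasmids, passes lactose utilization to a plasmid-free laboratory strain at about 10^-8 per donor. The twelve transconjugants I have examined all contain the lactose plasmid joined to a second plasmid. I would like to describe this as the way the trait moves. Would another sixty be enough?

Spend those sixty on two other counterselectable recipient lineages, and top up your original, mating all three with the same donor cultures. Type 20–30 each for the lactose genes and every replicon. With rare transfer, the recipient can determine which rearrangements you recover, and deeper sequencing cannot fix that. The evidence comes from enteric bacteria and is mixed, so compare recipients to see whether it applies to yours.

Afterwards, electroporate each product into one plasmid-free host and mate again. If transfer soars, forming the product was probably the rare step.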